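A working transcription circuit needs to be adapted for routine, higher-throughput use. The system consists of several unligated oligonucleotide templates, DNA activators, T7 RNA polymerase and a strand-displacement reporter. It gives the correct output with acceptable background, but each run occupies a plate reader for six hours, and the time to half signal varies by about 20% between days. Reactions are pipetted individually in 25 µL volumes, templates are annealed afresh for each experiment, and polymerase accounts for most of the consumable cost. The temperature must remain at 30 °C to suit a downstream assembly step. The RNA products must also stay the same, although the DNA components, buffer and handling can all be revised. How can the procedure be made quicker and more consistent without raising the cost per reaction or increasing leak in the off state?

I would shrink the reactions to 10 µL in a low-volume 384-well plate, assemble them from batch-prepared stocks, and spend part of the saving on more concentrated polymerase. Doubling its concentration at that volume still uses 20% less enzyme per well. Seal the plate and spin it briefly, since evaporation and bubbles matter more at this scale.

For consistency, anneal one large batch of each template, check it on a native gel, and freeze single-use aliquots. Do the same with a premix of buffer and NTPs, adding fresh DTT on the day. Use one polymerase lot, prewarm the plate and reagents to 30 °C, and start the reactions together with a multichannel pipette. Include a reference reaction, an off control and a fully opened reporter on every plate.

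Before optimizing speed, add purified output RNA directly to the reporter. If that response is slow, extra enzyme will help little, and you should lengthen the reporter toehold to six or seven bases where the existing RNA allows. If it is fast, compare the present polymerase concentration with 1.5 and 2 times as much, across three magnesium levels about 4, 8 and 12 mM above total NTP. Remove unnecessary NaCl or KCl, which inhibits T7, while checking that the complexes stay assembled. Inorganic pyrophosphatase helps if rates fade late in the run.

The templates may offer further speed at little running cost. If an activator completes a promoter at −12, check which strand carries the nick. A non-template nick there can roughly halve the rate, whereas a template nick usually costs little. Unless the delay is needed to time your assembly, rebuild such switches with a continuous non-template strand and let the activator complete the template strand. The gain may vary, so compare both versions side by side. Seal any promoter nicks that play no part in switching, or order those strands as continuous pieces. An AT-rich duplex extension upstream of the promoter can also help, and none of these changes alters the transcribed sequence.

Judge each change by time to half signal and off-state signal at the new, earlier endpoint, because extra enzyme can accelerate leak too. If leak rises, gel-purify the annealed complexes or reduce the leakiest template. Confirm the winner on three days and check its RNA on a denaturing gel. If reader time remains limiting, incubate plates elsewhere at 30 °C and take only endpoint readings.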